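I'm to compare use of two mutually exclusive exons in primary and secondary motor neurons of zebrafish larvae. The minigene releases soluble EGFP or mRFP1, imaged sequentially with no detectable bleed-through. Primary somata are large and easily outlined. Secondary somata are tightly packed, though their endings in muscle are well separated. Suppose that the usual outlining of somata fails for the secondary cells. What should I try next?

Crosstalk is the usual fear with two colors, but our acquisition already keeps the channels apart.

The tempting rescue is to read the secondary cells at their endings and keep the primary cells' somatic values. That would change the sampling site for just one group. Whenever site and group change together, any difference between sites gets credited to the groups, and a signal's freedom to diffuse doesn't guarantee that the sites agree.

In larval fly motor neurons, soluble reporters of mutually exclusive exons favor the dominant exon more strongly in terminals than in somata. Nobody knows why, and the evidence covers one gene, so for fish this is only a suspicion. If it holds, my secondary neurons would look more committed to that exon than they should, and I could report a cell-type difference that doesn't exist.

So if I move to the endings, I move there for both classes, with settings fixed. I'll also build the reporter with its colors exchanged. Calling the exons A and B, I take R1 as red/green when B is red and R2 as green/red when B is green. The calibrated B:A ratio is sqrt(R1 × R2), worked out separately for each compartment.

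The primary cells let me test the suspicion, since I can measure both ends. For each construct I'll compare B/A in terminals and somata, two-sided, with fish as replicates. A shift tied to the exon should keep its direction after the swap, and one tied to color should reverse.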